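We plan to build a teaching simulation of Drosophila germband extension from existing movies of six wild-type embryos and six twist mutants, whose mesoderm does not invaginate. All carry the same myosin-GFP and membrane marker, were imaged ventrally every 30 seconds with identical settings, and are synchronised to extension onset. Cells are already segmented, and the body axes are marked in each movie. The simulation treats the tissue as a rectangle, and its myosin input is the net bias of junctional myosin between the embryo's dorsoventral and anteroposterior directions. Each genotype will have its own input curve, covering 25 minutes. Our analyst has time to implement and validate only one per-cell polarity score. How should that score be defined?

Your simulation needs a bias between two fixed embryonic directions, so the score must have a sign and refer to the marked axes. A polarity magnitude alone would count diagonal enrichment, and even noise, as positive input.

Much of the comparison is already protected. Shared markers and settings limit differences in brightness, synchronisation aligns the curves, and bleaching should largely cancel in a ratio. Medial myosin could contaminate junctions, but narrow masks drawn from the membrane marker should limit that. Ventral curvature matters mostly at the image margins, which you can leave out.

Cell shape is harder to dismiss. A score that sums fluorescence around a cell responds to how much boundary lies in each direction, as well as to how much myosin each stretch carries. An elongated cell with perfectly uniform myosin can therefore look polarised. Mesoderm invagination should stretch neighbouring wild-type cells dorsoventrally, while twist mutants lack that pull. Such a score could give you different input curves from geometry alone, and the simulation would teach that difference as myosin regulation.

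Using mean intensity per unit junction length removes the reward for simply having longer sides. You must also allow for uneven junction orientations, since averaging a directional weight over them can bring shape back in. Fitting intensity against orientation with a free baseline handles this, because uniform myosin then gives zero slope regardless of elongation.

For each cell, I would fit background-subtracted mean junction intensity against the cosine of twice the junction's angle to the dorsoventral axis, and define the score as slope divided by intercept. Positive values mean enrichment on junctions running dorsoventrally. Average these signed scores within each embryo, then across each genotype. Validate by painting uniform intensity onto real outlines from both genotypes, adding realistic blur and confirming scores near zero. I am confident this matches your input, though I cannot predict how much the curves will differ.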